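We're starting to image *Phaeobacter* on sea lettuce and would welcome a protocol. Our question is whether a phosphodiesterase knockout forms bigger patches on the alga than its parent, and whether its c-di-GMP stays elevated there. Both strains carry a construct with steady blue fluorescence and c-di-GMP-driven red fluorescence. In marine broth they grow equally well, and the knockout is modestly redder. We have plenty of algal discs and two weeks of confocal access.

Most people would trace patches in blue and read red from the same images. However, the knockout makes more reporter, which might interfere with patch formation and hide the very increase you are seeking. Normal growth and a modest signal in broth do not guarantee normal behavior on a host. Whether this happens on algae is uncertain, so build in a test.

1. Prepare parent and knockout with constitutive GFP alone. Apply all four cultures to separate discs at one density, and image after the same interval.
2. Answer the size question entirely from GFP discs. Replicate these most heavily and include empty ones.
3. Compare patch area, number and packing across labels, knockout first. The parent cannot vouch for it. Add an mCherry-only version if they conflict.
4. Where morphology is preserved, calculate (red − background)/(blue − background) within blue outlines.
5. Otherwise, report no reliable on-alga level, and present broth and inoculation-seawater values as indirect. Disrupted patches do not themselves prove high c-di-GMP.

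To link patch size to c-di-GMP, test whether a heterologous phosphodiesterase rescues the GFP knockout relative to empty vector.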